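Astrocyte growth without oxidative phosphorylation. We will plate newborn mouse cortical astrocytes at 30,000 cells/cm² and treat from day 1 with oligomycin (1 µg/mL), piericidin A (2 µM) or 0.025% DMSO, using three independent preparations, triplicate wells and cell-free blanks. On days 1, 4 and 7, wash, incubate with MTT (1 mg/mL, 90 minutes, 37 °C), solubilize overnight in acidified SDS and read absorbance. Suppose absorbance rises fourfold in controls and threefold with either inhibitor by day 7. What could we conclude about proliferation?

MTT measures reducing activity, which is cell number multiplied by activity per cell, and both inhibitors act directly on the metabolism that supplies it. Much MTT reduction uses NAD(P)H outside mitochondria, so the signal will persist, but blocking respiration and raising glycolysis could move the signal per cell in either direction. Cells may also enlarge or adapt over six days, which neither blanks nor normalising to day 1 will correct.

The treated rise is only 25% below the control rise, well within what such changes could produce. Treated cells might have multiplied just as much as controls while each made a quarter less formazan, or merely doubled while each made half as much again. Explaining the whole rise without division would require a tripling per cell, which is less plausible.

The astrocytes therefore remain metabolically active and probably proliferate under either inhibitor, but we cannot say whether, or by how much, proliferation slows. We will count nuclei in parallel wells on each day and add an EdU pulse to confirm DNA synthesis.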